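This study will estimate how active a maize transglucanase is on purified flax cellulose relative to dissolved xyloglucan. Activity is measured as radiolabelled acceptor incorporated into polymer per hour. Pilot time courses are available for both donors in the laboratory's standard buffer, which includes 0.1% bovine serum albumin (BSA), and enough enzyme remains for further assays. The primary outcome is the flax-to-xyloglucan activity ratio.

The pilot ratio will not serve as the estimate, because 0.1% BSA can selectively depress activity on fibres, probably through enzyme adsorption. We anticipate substantially higher flax activity near 3%, with little change on xyloglucan. As the supporting evidence covers only one enzyme, we will determine the dose ourselves.

Both donors will be assayed at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA at one temperature, with flax loaded at 20 µl per 20 mg. A flax-only increase will be read as a surface effect, and a shared increase as probable stabilisation.

To quantify retention, enzyme will stand on humidified flax overnight at each concentration, without acceptor, before a six-hour elution. Recovery will be the eluate's activity on xyloglucan divided by that of a parallel flax-free control. An upward trend will count as support for adsorption.

The primary ratio will use the lowest BSA concentration giving near-maximal flax activity, determined and reported separately for untreated and 6 M NaOH-treated fibre. If the ratio never levels off, we will infer no donor preference. We will make no claim about intrinsic specificity or intact walls.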